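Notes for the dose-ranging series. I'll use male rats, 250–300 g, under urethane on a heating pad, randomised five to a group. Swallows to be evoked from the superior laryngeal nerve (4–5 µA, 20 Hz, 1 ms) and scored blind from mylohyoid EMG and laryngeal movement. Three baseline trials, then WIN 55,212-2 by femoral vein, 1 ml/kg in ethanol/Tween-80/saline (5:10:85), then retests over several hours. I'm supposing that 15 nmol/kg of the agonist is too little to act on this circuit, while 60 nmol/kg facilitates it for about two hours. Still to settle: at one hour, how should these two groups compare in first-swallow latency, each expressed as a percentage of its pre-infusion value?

First-swallow latency measures how long a train of laryngeal afferent impulses takes to bring the brainstem pattern generator to threshold. The method relies on a reflex that survives anaesthesia, stays stable and has room to speed up. Urethane-anaesthetised rats are a standard preparation for it, since urethane preserves brainstem reflexes for hours.

One possible problem is a floor, because strong stimulation can drive latency so low that facilitation has little left to shorten. A current of 4–5 µA is gentle, however, and likely to lie near threshold, where several pulses must summate. Baseline responses would have to be almost maximal to hide the effect, which is unlikely at this setting.

Another is a shift caused by the vehicle or elapsed time. The ethanol dose is roughly 40 mg/kg, far below a sedating dose, and rats lack the marked sensitivity to Tween-80 seen in dogs. Both groups also receive the same vehicle on the same schedule, so modest drift would move them together without reversing their order.

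At one hour, the test falls well inside the supposed two-hour action of the higher dose. The 15 nmol/kg group should therefore remain near 100% of its pre-infusion latency, while the 60 nmol/kg group should fall below 100% and below the low-dose group, because facilitation brings the first swallow sooner. The suppositions fix the direction of that difference, and the experiment will supply its size.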